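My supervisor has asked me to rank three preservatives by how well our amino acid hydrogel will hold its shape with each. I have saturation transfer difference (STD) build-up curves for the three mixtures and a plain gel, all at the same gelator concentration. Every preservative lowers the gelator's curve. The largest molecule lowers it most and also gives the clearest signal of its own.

The obvious move is to rank by lost STD and reject the largest preservative as a displacer. But that assumes fixed sites. Fibres can incorporate bulky, exchanging molecules, and gelator STD can decline with any mechanical outcome.

Instead, I'll calculate each solid fraction, 1 − visible/total, from fully relaxed proton spectra calibrated with a coaxial insert. Then I'll look for broad preservative peaks in carbon-13 cross-polarisation magic angle spinning spectra of wet samples. Those peaks, with extra solid gelator, would flag a possible stiffener. Extra dissolved gelator would flag a softener. Rheology will settle my ranking.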